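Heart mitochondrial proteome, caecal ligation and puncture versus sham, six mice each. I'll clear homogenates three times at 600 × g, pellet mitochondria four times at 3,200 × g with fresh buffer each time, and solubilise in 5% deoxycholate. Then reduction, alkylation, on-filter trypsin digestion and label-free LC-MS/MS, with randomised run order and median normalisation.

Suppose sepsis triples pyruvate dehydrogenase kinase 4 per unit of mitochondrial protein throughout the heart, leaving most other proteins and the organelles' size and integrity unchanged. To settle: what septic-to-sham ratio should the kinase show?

Differential centrifugation separates material by how quickly it sediments. The 600 × g spins remove nuclei, myofibrils and unbroken tissue, while 3,200 × g collects mitochondria and leaves soluble protein and most small membrane vesicles in the supernatant. Since organelle size and integrity are unchanged, septic and sham mitochondria should be recovered alike. Label-free analysis then compares the same kinase peptides between samples, and median normalisation is sound because most proteins do not change.

Could carried-over cytosol or sarcoplasmic reticulum distort the ratio? Four rounds of pelleting in fresh buffer leave very little cytosol. Some reticulum will remain attached, but heart is rich in mitochondria, and they should dominate the pellet. The kinase is a matrix protein, so contaminants dilute it without contributing appreciable kinase signal, and equal dilution in both groups cancels. Even if contamination were 20% in septic samples and 10% in shams, the ratio per total protein would only fall to roughly 2.7, and normalising to a largely mitochondrial median would tend to correct that. Nothing here suggests such an imbalance, let alone one large enough to hide a tripling.

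Pyruvate dehydrogenase kinase 4 should therefore show a septic-to-sham ratio of about 3, or a log2 fold change of about 1.6. Individual mice will scatter around that value, while most other proteins will sit near a ratio of 1.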